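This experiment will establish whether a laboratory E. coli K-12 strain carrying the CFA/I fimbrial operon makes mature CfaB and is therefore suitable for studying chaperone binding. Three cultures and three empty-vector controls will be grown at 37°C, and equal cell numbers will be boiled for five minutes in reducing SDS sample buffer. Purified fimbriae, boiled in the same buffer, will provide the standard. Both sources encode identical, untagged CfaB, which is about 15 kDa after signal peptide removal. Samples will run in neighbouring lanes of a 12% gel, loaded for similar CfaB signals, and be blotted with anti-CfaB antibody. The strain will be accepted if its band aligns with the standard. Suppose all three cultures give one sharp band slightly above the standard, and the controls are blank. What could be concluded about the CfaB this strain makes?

Blank empty-vector lanes tell me that the band depends on the operon, and with the antibody's recognition that makes it almost certainly CfaB. Three matching cultures argue against an accident in one tube. The sequences are identical and untagged, and boiling in reducing SDS should separate subunits from each other and from their chaperone. A surviving complex would in any case run far higher.

An uncleaved signal peptide would add roughly two kilodaltons, which fits a slightly slower band. That would matter, because the chaperone normally binds processed subunits in the periplasm. Yet K-12 has working export machinery and signal peptidase, and if expression were overloading them, I would expect some mature protein beneath the precursor. A single band would require processing to have failed almost completely. That is possible, but it makes me question how much the shift can bear.

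Would identical molecules necessarily line up in these lanes? The standard enters the gel nearly alone, while the strain's CfaB travels with a whole cell's protein, salts, nucleic acid and lipopolysaccharide. Matching the CfaB signals does nothing to match that load. On a 12% gel, a 15 kDa protein runs towards the front, where lipopolysaccharide and detergent can disturb migration. Mature CfaB could thus be displaced slightly and still form a sharp band. All three cultures would repeat the displacement, and the blank controls contain no band to reveal it. The alignment rule would then reject a perfectly suitable strain.

I can conclude that the strain makes CfaB, but I cannot yet say whether it is mature, although I lean that way. Before accepting or rejecting it, I would rerun the blot with purified fimbriae mixed into the same amount of empty-vector lysate, and also into the strain's own lysate. If the standard moves up and the mixture with the strain gives one band, I would accept the strain. A persistent offset and a doublet would show a real difference, with retained signal peptide the leading explanation.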